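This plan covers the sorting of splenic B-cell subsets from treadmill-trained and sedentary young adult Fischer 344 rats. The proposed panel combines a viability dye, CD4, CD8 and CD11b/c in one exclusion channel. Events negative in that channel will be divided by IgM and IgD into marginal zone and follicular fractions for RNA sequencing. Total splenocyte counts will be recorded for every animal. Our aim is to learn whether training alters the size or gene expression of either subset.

**Panel amendment.** TCRαβ will replace CD4 in the exclusion channel. Excluding CD4 is safe for mouse B cells, but the majority of rat marginal zone B cells are themselves CD4-positive, with close to half reaching T-cell brightness. The proposed gate could discard about half of this subset or more and leave the follicular fraction intact. We would underestimate its size and sequence a remnant skewed toward CD4-low cells. No later normalization could restore cells sent to waste.

**Reagent screen.** Each exclusion antibody will first be run individually on unseparated spleen cells. We will inspect marginal zone and follicular gates separately and reject any reagent that labels either.

**Sort gates.** From live, exclusion-negative singlets, we will select CD45RA-positive cells, then collect IgM-high, IgD-low marginal zone cells and IgD-high follicular cells. Bright HIS57 staining will confirm the marginal zone gate. CD1d alone is unsuitable because it is just as high on dendritic cells and macrophages.

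**Local confirmation.** The evidence for this CD4 pattern covers few strains, and the size of the loss is a prediction. A side tube will therefore carry CD4 on its own detector, with TCR-positive CD4 cells as the brightness reference. Before calling any B-cell signal an artifact, we will repeat it with another clone under both marginal zone definitions, gating out CD11b/c-positive and OX-62-positive cells.

**Quality control.** Subset recovery will equal the absolute number collected divided by the absolute number loaded, the latter estimated without the lineage exclusion gate. A marginal zone value far below the follicular value will trigger a review before libraries are made, however pure the fractions appear.

**Comparisons.** Subset numbers per spleen and expression profiles will be compared with the rat as the experimental unit. We will not use Cd4 reads to validate the sort, since transcription in these cells is not established.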